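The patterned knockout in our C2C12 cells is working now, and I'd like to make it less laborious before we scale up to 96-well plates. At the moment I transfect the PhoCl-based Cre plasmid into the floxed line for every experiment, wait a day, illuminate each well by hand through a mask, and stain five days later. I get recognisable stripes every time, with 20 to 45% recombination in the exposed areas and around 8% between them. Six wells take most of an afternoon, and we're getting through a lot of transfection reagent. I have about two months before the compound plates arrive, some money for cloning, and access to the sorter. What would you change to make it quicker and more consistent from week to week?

I'd make a stable, doxycycline-inducible line and illuminate whole plates at once. That removes both the transfections and the afternoon of handwork, and two months should be enough if you use a sorted pool.

1. In weeks 1 and 2, clone into a Tet-on piggyBac vector, checking your fusion's layout first. Cre with PhoCl and ER on both sides may stop working in a stable line, possibly because it needs two cuts. If that's yours, build full-length Cre-PhoCl-ERT2-ERT2 alongside it, so one cut removes both anchors, and compare their recombination once integrated. Inducibility matters because constant expression would steadily delete your floxed gene.
2. In weeks 3 and 4, co-transfect with transposase at about 3:1 and select in tetracycline-free serum. Keep the cells below roughly 60% confluence to preserve differentiation.
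3. In week 5, induce briefly and sort low and medium PhoCl-green pools, with the violet laser off. Lower expression may reduce your 8% background. Check that this induction hasn't already deleted the gene.
4. Meanwhile, set up a 405 nm LED array with a timer, a fan and a whole-plate photomask. Put the mask directly beneath black-walled, thin-bottomed plates, and check that power is even across wells.
5. In weeks 6 to 8, titrate light and doxycycline (work up from 1 to 5 ng/mL for 24 hours, then wash out and illuminate promptly), confirm differentiation and freeze a large bank. Thaw a fresh vial for each run.

Include unlit wells on every plate. If they also reach 8%, reduce expression; if they're clean, suspect scattered light or migration between stripes.

Should the line run late, electroporate one large batch and freeze it in plate-sized aliquots.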